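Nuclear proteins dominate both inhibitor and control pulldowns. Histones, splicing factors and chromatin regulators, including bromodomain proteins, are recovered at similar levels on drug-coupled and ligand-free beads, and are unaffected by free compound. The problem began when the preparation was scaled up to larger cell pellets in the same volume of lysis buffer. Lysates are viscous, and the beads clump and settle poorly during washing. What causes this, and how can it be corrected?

The likeliest cause is genomic DNA. More cells in the same volume give a viscous chromatin mesh that entangles the beads and carries nuclear proteins with it, regardless of ligand.

- Restore the original ratio of buffer to cells, typically 5 to 10 pellet volumes, and aim for no more than about 5 mg/mL protein.
- Add Benzonase at about 250 U/mL with 2 mM MgCl2 for 30 to 60 minutes at 4 °C, until the lysate pipettes freely. Omit EDTA and keep salt at or below 150 mM during digestion. Brief sonication on ice is an alternative.
- Clear at 20,000 g for 20 to 30 minutes after digestion, since overloaded lysates also carry debris and aggregates. Leave the loose material above the pellet behind.

To confirm, split one lysate, treat half with nuclease, and run both on ligand-free beads at equal protein input. Loss of clumping and of histone bands at roughly 11 to 17 kDa implicates DNA.

If background persists, ultracentrifuge at 100,000 g for 30 to 60 minutes and add a 500 mM NaCl wash, checking that your target survives it. Use fresh beads, and transfer them to a clean tube before elution. Only treat bromodomain proteins as candidate targets if they then show enrichment and competition by free compound.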